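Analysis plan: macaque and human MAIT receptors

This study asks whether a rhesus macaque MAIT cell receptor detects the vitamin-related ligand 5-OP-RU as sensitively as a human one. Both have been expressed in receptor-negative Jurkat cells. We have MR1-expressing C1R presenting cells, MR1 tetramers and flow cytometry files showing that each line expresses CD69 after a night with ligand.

The primary endpoint will be CD69 at 4 hours. This choice matters most because CD69 accumulates to a plateau. Given a whole night, a receptor about tenfold less sensitive can draw level at a dose that would have separated the lines earlier. The existing files establish only that both respond.

1. We will verify similar surface CD3 and similar tetramer binding relative to CD3.
2. Because support for 4 hours is narrow, we will pilot 2, 4, 6 and 20 hours. We will move the endpoint if necessary so that the stronger line is above background and still increasing.
3. Triplicate wells will receive 100,000 Jurkat cells and 50,000 C1R cells treated with 5-OP-RU across 0.0001–1 nM. All will stop at the early endpoint, apart from an optional 20-hour plate to reveal any catching up.
4. Controls will include vehicle-treated C1R cells, receptor-negative Jurkat cells and each line on plate-bound anti-CD3. Anti-CD3 wells will stop at the same early time, since longer stimulation could disguise a slow line.
5. We will stain for viability, CD69, CD3 and CD20, exclude C1R cells by gating on live CD20-negative events, and report CD69 intensity alongside percentage positive.
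6. We will calculate the sensitivity gap as the weaker receptor's required dose divided by the stronger receptor's required dose for the same response. One concentration cannot supply this ratio.

We will attribute a gap to the receptors only if anti-CD3 responses match. To locate its source, we will exchange variable domains, discarding chimeras with impaired tetramer binding or anti-CD3 responses. If no gap appears, we will sample sooner or measure CD3ζ phosphorylation before reporting equivalence. Conclusions will cover these two receptors in Jurkat cells, and primary cells will require their own time course.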